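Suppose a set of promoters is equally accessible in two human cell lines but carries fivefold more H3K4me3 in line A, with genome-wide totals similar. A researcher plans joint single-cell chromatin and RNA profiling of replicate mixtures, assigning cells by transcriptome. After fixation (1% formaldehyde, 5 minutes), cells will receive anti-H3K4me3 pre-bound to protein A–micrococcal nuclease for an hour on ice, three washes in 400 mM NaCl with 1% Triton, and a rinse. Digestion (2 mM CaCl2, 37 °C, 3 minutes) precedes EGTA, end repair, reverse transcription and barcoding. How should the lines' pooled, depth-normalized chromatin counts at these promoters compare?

I'll follow the signal from the marked nucleosome onward. Light fixation holds it in place while leaving the H3 tail largely available, and the antibody brings the nuclease to it. Could free enzyme settle in open chromatin instead and make these equally accessible promoters look alike? It is inactive without calcium during binding, and three washes in 400 mM salt with detergent should strip most loosely held enzyme before the brief digestion. To reduce fivefold to twofold, background would have to be three times line B's specific signal. That is unlikely at promoters with an abundant mark after these washes.

Next, the cut DNA could escape or be overdigested, preferentially losing signal from heavily marked sites. But crosslinks help retain it in the cell, and EGTA stops cutting after three minutes. Some loss or saturation could trim the ratio, though I wouldn't expect either to erase it. End repair and barcoding lose more molecules, but the mixed lines share those reactions.

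The nuclease can also cut RNA, which might weaken cell assignment. With mostly tethered enzyme and a short digestion, enough should survive to separate two lines, which needs only modest coverage. Finally, similar genome-wide totals mean that depth normalization won't cancel the local difference.

I expect line A to show clearly higher pooled, normalized counts at these promoters, approaching fivefold and probably somewhat less because of background and saturation. Equal accessibility should not make the lines look equal.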